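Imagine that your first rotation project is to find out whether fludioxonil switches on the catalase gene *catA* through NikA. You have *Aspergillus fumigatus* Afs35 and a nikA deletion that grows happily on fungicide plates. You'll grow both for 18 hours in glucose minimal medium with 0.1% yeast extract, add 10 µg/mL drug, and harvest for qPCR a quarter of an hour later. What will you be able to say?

You'll be able to say less than you hoped. That mutant is resistant, but give it ten micrograms per milliliter and it still turns *catA* partway on. You might go home thinking that NikA hardly matters. Now come down to one microgram, or a tenth. Wild type still induces the gene, and the mutant doesn't. The big dose was hiding part of the dependence. So set up vehicle, 0.1, 1 and 10 for both strains, compare each with its own vehicle, and make your call at the lower doses where wild type responds.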